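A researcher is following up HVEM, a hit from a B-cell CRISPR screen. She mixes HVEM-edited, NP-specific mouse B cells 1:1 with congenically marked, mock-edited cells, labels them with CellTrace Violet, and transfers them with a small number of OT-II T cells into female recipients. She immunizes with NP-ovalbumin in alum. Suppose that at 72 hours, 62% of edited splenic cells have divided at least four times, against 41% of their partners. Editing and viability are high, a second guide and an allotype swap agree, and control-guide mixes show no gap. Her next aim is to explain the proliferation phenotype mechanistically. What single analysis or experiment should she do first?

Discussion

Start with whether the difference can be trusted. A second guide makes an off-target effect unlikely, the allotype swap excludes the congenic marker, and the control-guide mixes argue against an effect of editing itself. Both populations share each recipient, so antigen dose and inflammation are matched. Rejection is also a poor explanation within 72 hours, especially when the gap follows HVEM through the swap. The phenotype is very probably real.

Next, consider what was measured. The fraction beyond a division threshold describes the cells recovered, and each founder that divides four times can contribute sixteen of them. Before dissecting those generations, though, ask whether 41% is what the partners would have reached anyway. They share scarce OT-II help with the edited cells, so a stronger competitor could hold them back. The same gap would appear whether edited cells divided more or partners divided less, and no comparison within one mouse can distinguish the two.

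The control-guide mixes can, through their actual percentages. If both populations there reached, say, 58%, the 21-point gap would comprise a 4-point edited gain and a 17-point partner loss. Treating the partners as fixed therefore risks studying the wrong cells.

She should first plot all four populations and compare edited cells and partners separately with their counterparts in parallel control mixes, using mice as replicates. Mechanistic work should then follow whichever population moved.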